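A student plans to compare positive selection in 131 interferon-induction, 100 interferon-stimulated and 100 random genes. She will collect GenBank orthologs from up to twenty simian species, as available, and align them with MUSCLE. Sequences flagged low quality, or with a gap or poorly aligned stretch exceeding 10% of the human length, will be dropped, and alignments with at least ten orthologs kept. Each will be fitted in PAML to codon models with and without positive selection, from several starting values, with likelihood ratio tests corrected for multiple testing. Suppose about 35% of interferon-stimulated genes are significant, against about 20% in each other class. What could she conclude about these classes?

Let's follow a gene from GenBank to the final percentage. We first lose species with no deposited ortholog, then sequences that fail the filters, then whole genes with fewer than ten left. Fewer species means fewer substitutions and less power, so could the interferon-stimulated genes simply be better sampled? We would need a substantial, systematic advantage to turn 20% into 35%. Simian orthologs mostly come from the same annotated genomes whatever the gene's function, and every retained alignment has ten to twenty species. Pruning should, if anything, remove the most divergent sequences, weakening the signal in a rapidly evolving class. Her species counts will show any imbalance, but we have little reason to expect one that large.

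Next we ask what gets through that shouldn't. A short misaligned stretch or wrongly predicted exon can pass the 10% filter and look like a burst of amino acid changes. That may inflate the absolute percentages. To explain the contrast, though, it would have to create about fifteen extra positives per hundred genes in just one class. Simian coding sequences are generally easy to align, and all classes pass through the same filters, so that is unlikely.

Finally, PAML turns each alignment into evidence that some codons have an elevated nonsynonymous rate. Weak or brief selection gets left behind, so we are counting genes with detectable, recurrent selection. If most genes survive filtering, 35% against 20% gives roughly p = 0.01 to 0.03, which is moderate support.

She can conclude that detectable positive selection is more common among these interferon-stimulated genes, about 1.75 times as frequent, while induction genes show no evident excess over random genes. That fits stronger evolutionary conflict between antiviral effectors and viruses, although the test does not identify the selective pressure, and some individual induction genes still show selection.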